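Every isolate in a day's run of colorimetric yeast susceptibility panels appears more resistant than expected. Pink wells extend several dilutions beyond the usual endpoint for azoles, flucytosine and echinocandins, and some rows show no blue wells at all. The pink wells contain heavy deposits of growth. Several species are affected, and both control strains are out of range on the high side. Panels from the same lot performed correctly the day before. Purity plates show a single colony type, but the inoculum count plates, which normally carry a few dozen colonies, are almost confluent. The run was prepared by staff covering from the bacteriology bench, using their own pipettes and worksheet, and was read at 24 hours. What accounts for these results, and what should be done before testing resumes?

The inoculum was far too heavy, almost certainly because of a dilution error. The nearly confluent count plates are direct evidence, and excess yeast reduces the indicator despite the drug, raising MICs across classes and in both controls. Yesterday's good run and the clean purity plates argue against faulty panels or contamination.

There are three likely routes, in this order:

- The transfer into broth was wrong because of a bacterial worksheet or an unfamiliar pipette. YeastOne, for example, takes 20 µL of a 0.5 McFarland suspension in 11 mL, giving about 1.5 to 8 × 10³ CFU/mL. Transferring 200 µL would give ten times that.
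- A dilution step was omitted, if your method has one, or the suspension went directly into the panels.
- The starting suspension was too dense because it was judged by eye or the nephelometer was miscalibrated. This alone is less likely to explain near confluence.

The quickest way to distinguish these is to compare their worksheet with the yeast procedure, inspect the pipettes, and have them demonstrate what they did without blame. Weighing water checks the delivery, since 20 µL should weigh 20 mg.

Before testing resumes, I would do the following:

- Invalidate the whole run, as the MICs cannot be corrected by rereading. Withdraw any released results and phone the clinicians, since treatment may have been changed for false resistance.
- Subculture all isolates and controls now, so that fresh 24-hour growth is ready.
- Replace the worksheet with the yeast version, provide a dedicated 20 µL pipette, and check the nephelometer against its standard.
- Repeat under supervision with both controls and count plates. Urgent isolates can run alongside, but release results only when controls are in range and counts are about 10 to 80 colonies per 10 µL.
- Record the incident and sign off covering staff before they work alone.

If counts return to normal but controls remain high, try fresh control stocks and new broth and panel lots, and refer urgent isolates meanwhile.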